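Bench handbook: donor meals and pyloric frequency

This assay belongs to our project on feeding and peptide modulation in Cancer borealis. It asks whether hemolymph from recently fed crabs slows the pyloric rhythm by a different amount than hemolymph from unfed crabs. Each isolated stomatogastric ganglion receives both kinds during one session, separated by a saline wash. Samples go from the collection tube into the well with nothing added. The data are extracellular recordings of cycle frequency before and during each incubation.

Paired recordings like these arise because ganglia differ in resting frequency, making each preparation its own best control. Pairing fails in gastric mill assays that use G-SIFamide in hemolymph, or at 10 μM in saline, where one application suppresses later activation for hours. This assay adds no peptide and measures pyloric frequency, so use the normal crossover.

1. Draw about 1.5 mL from a donor unfed for at least 24 hours and from one fed an hour earlier. Use the samples fresh and keep them chilled to limit degradation.
2. Build a 300–500 μL petroleum jelly well around the desheathed ganglion, because a draw is too small for superfusion.
3. Cut the descending inputs and wait 30 minutes so that activity can settle.
4. Randomize the sample order, with equal numbers in each sequence, so that gradual drift favors neither sample.
5. Record 15 minutes in static saline. A still well can warm by up to 3°C, so the baseline needs the same handling as the treatment.
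6. Exchange the well three times with the first hemolymph to displace the saline, and record for 15 minutes. Pyloric slowing without a gastric mill rhythm is normal.
7. Superfuse saline for 60–90 minutes and confirm that frequency is stable near its starting value. This check is meaningful because it tests the very response being compared.
8. Repeat steps 5 and 6 with the other sample, giving it its own baseline.
9. Calculate each frequency change over matching time windows, then subtract the unfed change from the fed change within each ganglion. Report the mean and its confidence interval, counting ganglia as replicates because successive cycles are not independent.
10. Plot those differences by sample order, as in any crossover, to check for drift or incomplete washing.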